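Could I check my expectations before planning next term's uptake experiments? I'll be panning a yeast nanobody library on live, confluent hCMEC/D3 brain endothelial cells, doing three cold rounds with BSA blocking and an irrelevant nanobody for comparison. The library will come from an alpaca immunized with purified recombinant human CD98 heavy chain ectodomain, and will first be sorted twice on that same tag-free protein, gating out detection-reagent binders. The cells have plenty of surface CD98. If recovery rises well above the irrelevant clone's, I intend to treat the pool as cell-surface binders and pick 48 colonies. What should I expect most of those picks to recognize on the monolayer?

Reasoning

Yeast can remain on a monolayer by binding the intended antigen, another surface protein, exposed matrix or plastic. With an unselected library, increased recovery would say little about which was responsible. This library, however, comes from an immunized animal and will already have been sorted twice on purified CD98 heavy chain, so unrelated specificities should enter panning as a small minority.

The usual passengers have few routes through that selection. Tag-free protein removes tag binders, and the gate removes detection-reagent binders. Confluence and BSA limit access to the coating and plastic, while the irrelevant nanobody measures general yeast adhesion. That control cannot exclude individually sticky clones or binders to a contaminant in the immunogen, but these would have to survive both sorts and then outcompete binders to an abundant target. Nothing described makes that likely.

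Real CD98 binders could also be lost. Some epitopes on the recombinant ectodomain may be hidden on cells by glycans, the light chain or proximity to the membrane, especially from something as large as a yeast cell. That would narrow the recovered repertoire, which is the purpose of panning, and a strong rise in recovery would argue that accessible epitopes remain. Working in the cold limits receptor internalization.

Most of the 48 picks should therefore recognize exposed epitopes of native CD98 heavy chain, probably with several repeats of the same sequence families. That is a fairly confident expectation for the pool, though it does not guarantee any single clone or show that it will be internalized. Pick the colonies as planned, and confirm that the few chosen for uptake work lose binding as soluble nanobodies after CD98 knockdown.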